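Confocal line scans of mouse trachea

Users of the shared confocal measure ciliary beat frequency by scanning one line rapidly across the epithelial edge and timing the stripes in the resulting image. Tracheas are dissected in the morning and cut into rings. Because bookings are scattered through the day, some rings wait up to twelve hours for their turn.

1. Dissect, store and scan rings in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose. Beating needs no added calcium, magnesium or buffer.
2. Keep waiting rings at 37.5 °C, because prolonged chilling leaves fewer cells beating.
3. Never skip the glucose for late bookings, since frequency falls without it.
4. Scan an untreated ring from the same mouse in every booking, because with glucose the rate rises by roughly a third over the day.
5. Run a twelve-hour pilot first, checking flow, viability and pH, as supporting evidence is limited.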